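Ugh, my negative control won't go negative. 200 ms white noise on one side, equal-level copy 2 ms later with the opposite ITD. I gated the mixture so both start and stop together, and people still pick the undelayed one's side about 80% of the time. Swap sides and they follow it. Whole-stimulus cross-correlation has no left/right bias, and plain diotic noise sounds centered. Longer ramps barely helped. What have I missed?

You've probably rediscovered the ongoing precedence effect. Gating removes the onset cue, but every fluctuation in the noise still occurs first in the lead. Cochlear filtering produces envelope fluctuations in each band, and momentary ITDs tend to favor the lead as these rise and the lag as they fall. Listeners probably weight the rises most. Whole-stimulus correlation misses this, and longer ramps leave it intact.

For a negative control, use independent noises with the same opposite ITDs, levels and gating. Choices should fall to about 50%, although the image will be more diffuse or split in two.

Interleave both versions for about 100 trials each, with fresh noise and balanced sides. If the control stays biased, check the levels and how you apply the delays. Interference between copies also creates level differences within frequency bands, but at 2 ms these alternate across frequency and should have little net pull. If you shorten the delay to equal the ITD magnitude, they agree across frequency, so expect lag-side choices.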